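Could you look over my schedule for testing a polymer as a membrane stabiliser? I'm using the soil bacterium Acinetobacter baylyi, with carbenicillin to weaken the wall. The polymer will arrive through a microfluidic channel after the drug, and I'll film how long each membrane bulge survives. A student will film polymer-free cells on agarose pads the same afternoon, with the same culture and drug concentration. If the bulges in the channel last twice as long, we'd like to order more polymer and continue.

A bulge lifetime is the time from the membrane pushing through the damaged wall to its rupture, and it can depend on where the cell is held. E. coli MG1655 bulges, in LB at 37°C with 50 μg/mL cephalexin, survive longer on average in perfusion than on pads without any protectant. Probably this is because flow detaches some, and these can linger without growing. Whether A. baylyi in carbenicillin behaves likewise isn't established, so assume your channel could contribute to that doubling.

Add a polymer-free channel run from day one. It should contain carbenicillin and share the device, flow rate and medium switch. The polymer's effect is the mean lifetime with polymer minus the mean in this flow-only run.

Your student's pads can check the setup. Compare them with the flow-only run, scoring both identically. A reproducible difference rules them out as controls. If the channel gives longer lifetimes, try recording detachment as its own outcome, with a detached fraction for each condition.

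Base your order on the comparison between the two perfused runs.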